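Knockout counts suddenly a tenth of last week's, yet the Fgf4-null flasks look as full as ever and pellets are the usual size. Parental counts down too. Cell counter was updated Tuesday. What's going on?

It's almost certainly the counter. Both lines dropped together, while the flasks and pellets say the cells are still there. Tuesday's update probably changed one of these:

1. The dilution factor or units may have reset, which best fits a clean tenfold drop. Check for a lost 1:10 dilution, a changed exponent, or cells per ml replacing total cells.
2. The size or roundness gates may have reverted to defaults that miss small ES cells. Look at the image overlay, and if obvious cells aren't circled, restore your profile or lower the minimum diameter to about 6 µm.
3. The focus or viability threshold may have shifted. If total counts are normal but live counts are low, refocus and check the stain setting.

Count one well-dissociated suspension on both the machine and a haemocytometer, where cells per ml is the mean per large square times the dilution times 10,000. If the machine circles every cell but still reads low, the calculation is at fault. Count by hand until they agree, and ask the supplier for recalibration or a rollback if the settings don't fix it.

Check anything seeded since Tuesday, because it may have received ten times too many cells and need splitting today. Flag those counts in your records, too.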